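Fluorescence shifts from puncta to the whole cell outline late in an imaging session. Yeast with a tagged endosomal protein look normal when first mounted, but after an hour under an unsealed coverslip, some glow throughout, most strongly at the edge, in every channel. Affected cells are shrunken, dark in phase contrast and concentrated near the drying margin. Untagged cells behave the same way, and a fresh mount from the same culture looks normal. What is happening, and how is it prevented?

The cells are drying out and dying. Evaporation concentrates the medium at the coverslip margin, and the shrunken, damaged cells become broadly autofluorescent. Because untagged cells do it too, in every channel, this is not relocalization of your protein, and the fresh mount shows that the culture is fine.

For snapshots, make a new mount every 10 to 15 minutes and image near the centre. For longer sessions, use a 2% agarose pad in synthetic medium and seal it with VALAP. Beyond about an hour, a covered, concanavalin A-coated glass-bottom dish with plenty of medium is better, since sealed mounts run short of oxygen and nutrients.

Exclude the affected fields, including normal-looking neighbours, because osmotic stress alters endosomal traffic before cells look sick.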